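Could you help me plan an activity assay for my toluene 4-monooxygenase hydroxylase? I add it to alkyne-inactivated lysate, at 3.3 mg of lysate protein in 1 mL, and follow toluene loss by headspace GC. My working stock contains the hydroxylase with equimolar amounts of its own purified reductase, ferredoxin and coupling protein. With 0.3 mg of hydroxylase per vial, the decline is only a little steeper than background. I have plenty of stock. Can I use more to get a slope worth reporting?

Yes, raise the dose, and do it by adding more of the complete working stock. Try volumes containing 0.3, 0.6, 0.9 and 1.2 mg of hydroxylase.

Extra oxygenase can lower the rate when lysate is the only source of its partner proteins, probably because it ties up that small supply. In such an assay you would start near 0.1 mg per mg of lysate protein. Your stock brings all three native partners with every addition, so that limit has no reason to apply.

1. Keep the lysate at 3.3 mg and the final volume at 1 mL. Balance the additions with storage buffer so that salt and glycerol are the same throughout.
2. Inactivate the lysate as before, and exchange the headspace thoroughly before adding the stock, since leftover alkyne would attack the fresh enzyme.
3. Prepare replicate vials at each dose. Include inactivated lysate alone for background, mock-treated lysate as a positive control, and a buffer blank for leaks and uptake by the septum.
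4. Add the same amount of toluene to each sealed vial and let it equilibrate with shaking at your usual assay temperature.
5. Start with excess NADH and sample every 3 minutes for 15 minutes. Fit the initial straight portion, sampling sooner if the larger doses use up the toluene quickly.
6. Calculate apparent specific activity as (rate with stock − rate of inactivated lysate alone) / mg of hydroxylase. Count only the hydroxylase mass in the denominator.
7. Plot net rate against dose, and choose a routine dose that is well clear of background and still in the proportional range.

If the plot flattens at the top, check the ordinary limits, such as NADH, oxygen and transfer of toluene from the headspace. Report the component ratio alongside the activity.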